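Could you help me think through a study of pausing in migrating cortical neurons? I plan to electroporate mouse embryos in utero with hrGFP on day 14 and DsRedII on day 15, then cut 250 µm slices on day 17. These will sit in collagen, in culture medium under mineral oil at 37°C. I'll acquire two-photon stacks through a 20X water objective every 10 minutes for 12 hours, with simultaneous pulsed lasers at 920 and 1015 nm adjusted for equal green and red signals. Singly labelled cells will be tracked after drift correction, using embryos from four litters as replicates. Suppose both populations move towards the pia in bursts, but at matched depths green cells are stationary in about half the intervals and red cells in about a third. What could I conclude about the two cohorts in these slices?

Let's put the numbers on the board first. Green cells move in half the intervals and red cells in two thirds, so with equal steps during bursts, red cells would advance about a third faster. Both share the same slice, medium and laser exposure, so general culture stress is a poor explanation for the difference.

Could we be measuring colour instead of movement? A dimmer cell has a noisier position, and jitter can turn a pause into an apparent step. But we have balanced the signals, matched depths and corrected drift. Noise would have to misclassify about one in six intervals, which is unlikely when a burst moves the soma by roughly several micrometres and we can locate it to about one. A biological effect of the reporter is also possible, though a large one is less likely than a difference between cohorts, and swapping the colours would check it.

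We also need to consider who is present at a given depth. Green cells have generally had an extra day to travel, so where the populations overlap we may be comparing the rear of the green cohort with the front of the red. That could contribute appreciably. It leaves the measured difference real, but limits how far we can extend it to all neurons born on each day. Plotting pausing across the full depth range of each colour would help.

Provided the pattern holds across litters, we can conclude that both cohorts migrate in a stop-and-go fashion, and that at the same depths in these slices, the earlier-labelled cells spend about one and a half times as much time paused. Pause durations and burst speeds will tell us whether they stop more often or for longer, and whether they advance more slowly overall. We cannot yet attribute this to an intrinsic birthdate programme, since cell age and migration history differ too.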